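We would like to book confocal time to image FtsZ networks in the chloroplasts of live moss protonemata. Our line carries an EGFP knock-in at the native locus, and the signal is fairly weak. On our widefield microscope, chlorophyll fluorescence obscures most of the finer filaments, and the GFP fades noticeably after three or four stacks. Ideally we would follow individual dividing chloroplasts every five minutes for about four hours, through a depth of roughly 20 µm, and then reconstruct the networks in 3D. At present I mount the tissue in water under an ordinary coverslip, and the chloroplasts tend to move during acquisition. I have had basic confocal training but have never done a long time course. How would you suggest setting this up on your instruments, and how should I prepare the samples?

I would use a spinning disc if available, as it is usually gentlest on weak GFP. Otherwise, choose a point scanner with GaAsP or hybrid detectors, fast scanning and a pinhole of about 1.5 Airy units. Book a two-hour pilot, then five hours per experiment.

Use a 60x or 63x water or silicone objective, 488 nm excitation and detection at about 500 to 550 nm, which excludes most chlorophyll fluorescence. Collect above 650 nm simultaneously for chloroplast outlines. Start with 100 nm pixels, 0.5 µm steps, 50 to 100 ms camera exposures and focus stabilisation. That means about 2,000 images, so test 49 consecutive stacks for bleaching. If the signal fades, lower the power, cover less depth or image every ten minutes. Deconvolve before reconstruction, using 0.3 µm steps where detail matters most.

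Grow the protonemata in a thin layer of agar medium in #1.5 glass-bottomed dishes for five to seven days, so they lie against the glass. For a quicker mount, use an agarose pad and let them recover overnight. Seal against drying and bring wild type as an autofluorescence control.

Chloroplasts will still move within cells, so keep stacks fast and register them afterwards. Hold the dish at 22 to 25 °C with dim red light, and choose already constricted chloroplasts near growing tips to catch divisions.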